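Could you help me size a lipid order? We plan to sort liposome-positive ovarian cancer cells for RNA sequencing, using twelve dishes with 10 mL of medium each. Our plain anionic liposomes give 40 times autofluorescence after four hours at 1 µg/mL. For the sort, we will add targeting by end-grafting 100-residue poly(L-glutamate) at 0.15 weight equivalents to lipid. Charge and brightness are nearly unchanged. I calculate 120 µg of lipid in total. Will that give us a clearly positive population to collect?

Budget about 1.2 mg, plus pilot material and preparation losses. Your calculation assumes that the coated particles will bind at least as well as the plain ones, but this coating can suppress their existing binding.

1. Confirm the attachment. Densely end-grafted poly(L-glutamate) can lower association about tenfold despite similar charge, probably by forming a hydrated brush. Adsorbed over poly(L-arginine), it can instead raise association about tenfold.

2. Check the loading. Your 0.15 equivalents is near the maximum, where shielding is expected. Long chains can cover the gaps between anchors, and adding more polymer produces discs or micelles.

3. Predict the signal. With autofluorescence A, total bare signal S and relative association r, expect A + r(S − A). Taking r = 0.1 gives 1 + 0.1 × 39, or about five times background. That population could overlap your negative gate. Restoring the separation would take about 1/r times the dose, or 10 µg/mL across 120 mL.

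4. Run a pilot before booking the sorter. Include untreated cells, plain liposomes at 1 µg/mL and grafted ones at 1, 3, 10 and 20 µg/mL, all for four hours.

5. Calculate your own r. Subtract autofluorescence, correct for brightness and divide grafted signal per dose by plain signal per dose, using only the linear range.

6. Interpolate the dose that gives adequate separation, confirm acceptable viability and wash background, and multiply by 120 mL for the final requirement.

7. If the signal plateaus too low, use plain or layered particles. Do not expect a gain from adsorbing the polymer directly onto cationic liposomes.

The pilot matters because the tenfold estimates come from just one ovarian line, and recovery at higher doses is an extrapolation. Repeat it for any new coating, since some grafts increase uptake, as anchored hyaluronan can in CD44-rich liver cancer cells. Remember too that positive cells may carry liposomes on their surface as well as inside.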